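A hasty reader, seeing edited cells dwindle after polyethylenimine delivers a gene editor, would call the edit harmful. Even harmless edits can decline, however, probably because their carriers absorbed the most toxic reagent and fell behind. In general, growth shifts a mixed population towards its least encumbered members.

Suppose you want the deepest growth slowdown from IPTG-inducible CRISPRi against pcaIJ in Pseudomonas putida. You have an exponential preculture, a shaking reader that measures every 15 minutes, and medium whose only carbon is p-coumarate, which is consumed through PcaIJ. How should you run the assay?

Again the best responders pay the highest price, so poorer responders can displace them.

| Role | Transfection | CRISPRi |
|---|---|---|
| Burden | Reagent toxicity | Restricted carbon supply |
| Suspected winners | Lightly dosed cells | Weakly repressed cells |
| Loss | Edited yield | Depth of slowdown |

Takeover during lag is unproven, but would make a capable guide look feeble. Transfection toxicity can be reduced, whereas this burden is intended, so adjust its timing.

Compared with IPTG at inoculation, IPTG in early exponential growth can lower the minimum rate nearly twofold. Start washed cells uninduced, wait until ln(OD) rises linearly, and add IPTG to 0.25 mM. Include wells induced at the start to confirm the advantage. Because existing enzyme must dilute, check that log2(plateau OD / induction OD) exceeds three after blank correction.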